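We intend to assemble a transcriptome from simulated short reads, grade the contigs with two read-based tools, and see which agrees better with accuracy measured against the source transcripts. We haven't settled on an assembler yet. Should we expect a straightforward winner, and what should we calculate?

The natural first move is one Spearman correlation per tool, but its winner may lose once bottom-scored contigs, which can include accurate ones, are removed. That reversal is known with default SOAPdenovo-Trans, for TransRate and RSEM-eval, and needs checking in other setups.

Plot scores against accuracy to find each bottom band. Correlate using every contig, then repeat without those in either band. Keep both results, because filtering selects on the tested scores. If the order or margin changes, report that the verdict depends on those contigs. Otherwise, report the full result as robust.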